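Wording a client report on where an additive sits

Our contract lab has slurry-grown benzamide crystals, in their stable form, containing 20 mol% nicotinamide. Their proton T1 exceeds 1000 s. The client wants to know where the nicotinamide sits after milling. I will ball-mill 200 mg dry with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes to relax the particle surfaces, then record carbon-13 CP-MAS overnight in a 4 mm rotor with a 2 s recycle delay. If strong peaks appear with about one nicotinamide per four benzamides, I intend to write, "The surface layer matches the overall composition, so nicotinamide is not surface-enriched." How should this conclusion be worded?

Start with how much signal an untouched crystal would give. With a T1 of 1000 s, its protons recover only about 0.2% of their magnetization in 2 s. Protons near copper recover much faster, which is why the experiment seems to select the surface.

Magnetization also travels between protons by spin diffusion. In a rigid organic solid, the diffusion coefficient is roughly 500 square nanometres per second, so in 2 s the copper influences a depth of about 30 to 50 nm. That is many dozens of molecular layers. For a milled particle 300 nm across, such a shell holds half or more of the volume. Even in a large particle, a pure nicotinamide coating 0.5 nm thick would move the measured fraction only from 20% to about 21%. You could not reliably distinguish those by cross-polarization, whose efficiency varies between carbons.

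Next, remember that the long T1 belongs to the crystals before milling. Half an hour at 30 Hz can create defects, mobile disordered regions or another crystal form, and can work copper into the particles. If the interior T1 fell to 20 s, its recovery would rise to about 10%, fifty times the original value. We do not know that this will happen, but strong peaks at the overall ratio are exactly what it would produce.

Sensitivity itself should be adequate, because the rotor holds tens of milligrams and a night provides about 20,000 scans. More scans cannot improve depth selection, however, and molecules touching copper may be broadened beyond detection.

The copper loading, 1.6 mol%, has not yet entered the argument. It amounts to about one copper per sixty molecules, which would put copper sites only 2 to 3 nm apart if evenly dispersed. Dry mixing will be much less perfect, but how perfect need it be? With a reach of 30 to 50 nm, even a tenfold wider spacing would leave no interior isolated. The shell picture holds only if large copper-free domains survive.

Arithmetic cannot tell us how well the mill does that mixing. That part comes from limited experimental evidence, which suggests that such treatment tends to shorten the bulk T1 of crystals like these to roughly 1 s without changing their form. The separate contributions of copper and milling damage are unsettled. Either way, your delay would give about 86% recovery across essentially the entire powder.

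Write, "CP-MAS after milling with CuCl2 shows approximately one nicotinamide per four benzamides in the bulk powder, including crystal interiors. It provides no information about surface enrichment." Check the milled sample by saturation recovery, in case this batch retains a slowly relaxing fraction.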